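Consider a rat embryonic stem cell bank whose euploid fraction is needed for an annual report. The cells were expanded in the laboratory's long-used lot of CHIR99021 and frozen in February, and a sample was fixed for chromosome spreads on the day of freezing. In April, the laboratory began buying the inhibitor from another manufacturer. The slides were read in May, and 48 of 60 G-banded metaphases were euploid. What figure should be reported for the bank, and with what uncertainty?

Each metaphase records the chromosome gains and losses accumulated before the cell was fixed. Inhibitor source matters because a different CHIR99021 product can make aneuploid cells about twice as common, or more, over some three passages without visibly affecting growth.

To isolate such an effect, cultures must share everything else. This leads to splitting one karyotyped vial between sources for at least three passages while the working stock stays unexposed. Each scored cell is either euploid or not, so a fraction p from n roughly independent metaphases has variance p(1 − p)/n. Variances of independent samples add, giving the difference between sources a 95% margin of about 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

That reasoning applies when living cells divide in a new product. These cells were frozen or fixed in February, and the supplier changed in April. The ordinary single-sample estimate therefore holds:

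p = 48/60 = 0.80, with margin 1.96 × √(0.80 × 0.20/60) ≈ 0.10.

Report the bank as 80% euploid, with an approximate 95% interval of 70–90%, alongside February's supplier and lot.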